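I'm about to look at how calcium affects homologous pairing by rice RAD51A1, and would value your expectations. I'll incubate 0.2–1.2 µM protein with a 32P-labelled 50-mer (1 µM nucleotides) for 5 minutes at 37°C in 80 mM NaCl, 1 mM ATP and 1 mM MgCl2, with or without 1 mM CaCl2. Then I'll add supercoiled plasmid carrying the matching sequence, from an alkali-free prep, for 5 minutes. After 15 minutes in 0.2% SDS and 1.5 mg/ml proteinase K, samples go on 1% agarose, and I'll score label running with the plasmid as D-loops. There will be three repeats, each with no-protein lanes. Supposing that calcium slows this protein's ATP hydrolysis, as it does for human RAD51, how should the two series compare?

Let's start with the filament. RAD51 pairs DNA in its extended, ATP-bound form, and hydrolysis leaves an ADP-bound filament that is less active and less stable. If calcium slows hydrolysis, more filaments should remain competent through the five-minute preincubation and the five minutes with plasmid. At one protein per three nucleotides, we need about 0.33 µM to coat the oligonucleotide, so our titration runs from partial coverage to a few-fold excess.

Could we be scoring label that is merely attached to the plasmid, regardless of sequence? The protein can certainly hold two DNAs together, and no-protein lanes would not reveal that. But the attachment would have to survive 15 minutes in SDS with abundant proteinase K, followed by electrophoresis. Protein bridges should be destroyed, and short accidental matches should fall apart, whereas a 50-base heteroduplex is stabilised by negative supercoiling. Such an artefact is unlikely to contribute much. The alkali-free preparation also avoids the denatured plasmid that readily takes up oligonucleotide unaided, and the no-protein lanes measure what remains. A heterologous plasmid would provide formal confirmation, but we have little reason to expect a band with it.

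We should also consider that ATP binds most of the magnesium, so adding calcium raises the free divalent ion concentration. That could help DNA binding independently of hydrolysis. It would probably act in the same direction, however, so it affects how we explain a stimulation more than whether we see one.

We should therefore expect more D-loops with calcium, probably detectable at lower protein concentrations, against a weaker or barely visible magnesium-only series and nearly empty no-protein lanes. Yield should rise as the oligonucleotide becomes coated, then level off, perhaps dipping at the top if excess protein coats the plasmid. The size of the stimulation needs measuring for the rice protein, but the band can reasonably be scored as homologous pairing.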